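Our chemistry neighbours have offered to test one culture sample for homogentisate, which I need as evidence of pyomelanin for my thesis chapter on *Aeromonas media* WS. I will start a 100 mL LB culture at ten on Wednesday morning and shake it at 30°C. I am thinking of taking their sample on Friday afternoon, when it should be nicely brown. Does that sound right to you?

Take it at ten on Thursday morning, even though the broth will barely be coloured. In WS under your conditions, homogentisate peaks at around 24 h and is undetectable from about 48 h, although browning lasts into day three. Friday's sample would come back negative from a culture that really makes pyomelanin. Be punctual, since a half-day shift in either direction gives only a weak signal. Spin out the cells, add 100 µL of glacial acetic acid per mL, spin once more and freeze at −20°C immediately. Give your neighbours that tube.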